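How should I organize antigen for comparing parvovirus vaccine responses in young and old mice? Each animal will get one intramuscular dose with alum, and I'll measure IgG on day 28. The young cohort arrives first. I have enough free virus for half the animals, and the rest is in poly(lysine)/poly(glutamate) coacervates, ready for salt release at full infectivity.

Best answer: You have two supplies that agree on one assay, but only one contains a storage additive. Agreement on one function doesn't guarantee agreement on another, and if supply lines up with study group, an additive's effect looks like biology.

Use up the free virus first, and your old mice will get all the polypeptides. Any response lost to the formulation would then be blamed on age.

Expect such a loss. On present, limited evidence, unheated and fully infectious virus from these coacervates raises less IgG with alum than free virus. Leftover polypeptides probably get in the way, perhaps by covering epitopes or competing for alum. Ideally, obtain enough free virus for everyone. Otherwise, reserve half of each supply for each cohort, randomize mice to supply within each age, and match capsid and alum doses. Include supply and its interaction with age when analysing log titers, because there is no established factor for correcting the deficit afterwards.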